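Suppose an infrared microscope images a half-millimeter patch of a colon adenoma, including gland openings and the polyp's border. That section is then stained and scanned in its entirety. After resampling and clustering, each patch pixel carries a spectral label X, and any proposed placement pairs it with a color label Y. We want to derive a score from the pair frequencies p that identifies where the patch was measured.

Empty places remain empty after staining, so label them 0 in both images. Mutual information, MI = H(X) + H(Y) + Σp·log p, with H denoting entropy, nevertheless rewards tissue predicting glass, favoring background-rich placements.

Let m be the total tissue–background frequency and b the background–background frequency. Build a table q by multiplying mismatched cells by 1−α and adding the removed αm to b, leaving tissue–tissue cells untouched. Substituting Σp·log q for Σp·log p gives restricted mutual information:

RMI = MI + m·log(1−α) + b·log(1 + αm/b).

The last term is zero at b = 0. Maximize RMI over placements, starting with α = 0.25.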